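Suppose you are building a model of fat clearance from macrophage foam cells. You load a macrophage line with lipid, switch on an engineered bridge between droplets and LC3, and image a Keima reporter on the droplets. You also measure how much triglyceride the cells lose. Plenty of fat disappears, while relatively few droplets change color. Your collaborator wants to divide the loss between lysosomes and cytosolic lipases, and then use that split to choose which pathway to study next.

Begin by finding droplets that are physically inside lysosomes and asking how many your reporter recognizes. Use tagged LAMP1 and a neutral lipid stain in separate channels, and demand enclosure in all three dimensions. Do this in every condition.

Why go to that trouble? Because cargo can change its destination. A lysosome stuffed with lipid may acidify poorly, so the reporter can fail most where your bridge works best. LysoTracker fails for the same reason, and a pH 4.5 clamp conceals the problem by supplying the acid. Assign all unexplained fat loss to cytosolic lipases, and you credit them with every delivery you missed.

Here is the calculation. Take as your baseline an equally expressed bridge that cannot bind LC3. Outline droplets on the summed Keima channels, remove background, and divide the 560 signal by the 440 signal. Draw one line at the 99th percentile of neutralized droplets, keeping the whole histograms in view. Call the share above that line s for enclosed droplets, b for free ones and p for all of them. The share inside lysosomes is (p − b)/(s − b). When s is barely above b, trust your enclosure counts. Compare acidity as well, calibrating with clamps from pH 4.5 to 7.5.

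Next, ask whether the missing fat was digested at all. Loaded lysosomes can empty themselves outside the cell. Stain unpermeabilized cells for LAMP1, and measure triglyceride in cells and serum-free medium after roughly six hours. Deleting TRPML1 or SYT7 should abolish the induced release. If you find export, give it its own term in the model. Your images then show current occupancy, which understates total arrivals and cannot by itself supply a degradation rate.

This picture comes largely from artificial tethering and may not describe basal lipophagy. Let your own s decide. If it is high everywhere, a simple threshold measures occupancy adequately.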